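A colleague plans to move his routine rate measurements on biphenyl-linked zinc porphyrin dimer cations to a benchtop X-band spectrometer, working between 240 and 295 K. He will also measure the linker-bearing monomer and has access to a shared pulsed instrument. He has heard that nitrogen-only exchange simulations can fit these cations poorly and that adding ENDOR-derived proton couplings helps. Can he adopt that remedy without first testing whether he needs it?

Yes, it is the default for these cations, on a benchtop instrument too. Nitrogen-only exchange fits can fail although halved nitrogen couplings match at room temperature. Explicit protons improve the fit, whether by capturing their modulation or only by supplying static width, though improved rate accuracy does not automatically follow. He should fit a spin-distribution model to frozen-solution ¹H ENDOR, and can set the residual width by refitting the monomer with those couplings. He should then exchange the five largest isotropic proton couplings alongside nitrogen, throughout the part of his range where tumbling stays fast.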